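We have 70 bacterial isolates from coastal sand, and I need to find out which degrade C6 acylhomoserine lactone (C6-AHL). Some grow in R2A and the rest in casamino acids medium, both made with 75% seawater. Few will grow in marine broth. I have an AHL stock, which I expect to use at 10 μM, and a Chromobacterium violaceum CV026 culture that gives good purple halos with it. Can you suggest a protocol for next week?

Most people would add AHL directly to the cultures, but both your media can abolish the halo without cells, so all 70 could look positive. The mechanism is unsettled, and buffering alone may not help. Use phosphate-buffered saline (PBS) for the incubation.

First confirm that 10 μM AHL shaken in cell-free PBS for 24 hours at 30°C gives a strong halo. Then grow each isolate in its usual medium until turbid. Centrifuge 0.5 mL at 7,000 × g for 5 minutes, discard all the medium, wash once with PBS, and resuspend in 0.5 mL of PBS containing 10 μM AHL.

Shake at 150 rpm and 30°C overnight, up to 24 hours, alongside cell-free PBS with and without AHL. Check that the pH is below 7.5, load equal supernatant volumes onto CV026 plates, and read after 24 hours at 30°C. Accept halo loss only if the incubated AHL control is clearly purple.

Check hits with heat-killed cells and mass spectrometry. Negatives remain inconclusive, because pelleting discards secreted enzymes and PBS may stress salt-dependent cells.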